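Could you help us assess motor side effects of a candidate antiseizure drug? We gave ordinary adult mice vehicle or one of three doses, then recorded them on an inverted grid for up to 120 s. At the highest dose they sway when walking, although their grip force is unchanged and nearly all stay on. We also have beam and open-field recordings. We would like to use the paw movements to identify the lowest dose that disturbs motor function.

Paw movements under a grid reflect both what a mouse attempts and what it fails to do. A capable animal explores, sometimes suspended by its forelimbs alone. A strong but unsteady one tends to hold on with everything and halt. Counting every detachment as a fault could thus make your highest dose look safest.

1. Conceal the doses, then count hindpaw releases during which the forepaws stay attached. Treat a decline from vehicle as possible impairment.
2. Keep missed grasps and slips into falls apart from that count. Log forepaw releases without judging them.
3. Measure the number and total length of stops, with increases suggesting impairment. Expect stops of only two or three seconds, and fix a minimum near 1 s using coded pilot footage.
4. Report hang times and completions, converting scores to rates if durations differ.

This reading rests on limited evidence from ataxic mice and may not transfer to drugs. Within each dose, use Spearman correlations to check that more releases accompany fewer beam errors. Consult your open-field recordings as well, because sedation could also reduce climbing.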